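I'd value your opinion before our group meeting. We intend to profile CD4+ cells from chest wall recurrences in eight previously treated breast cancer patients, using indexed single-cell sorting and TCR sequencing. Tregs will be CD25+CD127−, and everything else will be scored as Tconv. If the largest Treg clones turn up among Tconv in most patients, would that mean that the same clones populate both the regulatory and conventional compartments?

It might, but first find which cells carry those matches. Your "everything else" includes CD25+CD127+ cells, which in breast tumors can look like activated Tregs and share their clones, increasing measured overlap. Use the index data to make them a third group. Compare their FOXP3, CCR8 and CTLA4 expression with Tregs and CD25− cells from the same lesion, without inferring ancestry from resemblance. Score each patient's overlap with that group apart and then within Tconv. Present matches to CD25− cells as Treg–Tconv sharing, and list matches to the double-positives separately.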